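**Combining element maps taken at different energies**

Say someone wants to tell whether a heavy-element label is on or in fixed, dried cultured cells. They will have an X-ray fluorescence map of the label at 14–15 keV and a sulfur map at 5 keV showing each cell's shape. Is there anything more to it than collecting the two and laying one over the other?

These maps are built by stepping the cell through the beam, changing the energy and stepping through again. The high energy excites the label, while the low one gives a better sulfur signal. The images therefore show the cell at different times, and overlaying them assumes it stayed the same.

That assumption can fail. Fixed, dried HeLa cells can appear to shrink in the course of 5 keV mapping, though how far this extends to other preparations is unsettled. With the outline taken first, label on the surface could end up looking internal, however well you align the substrate.

So begin with the label. That's a workable choice rather than a proven improvement, and a shrinking final outline can still make internal label look shallower.

Different labs get different results, so photograph your own cells on the stage before and after mapping, with unexposed ones for comparison. Where a cell's size changes, don't rely on the overlay near its edge. Unless you find that your cells are stable, save 5 keV for the end.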